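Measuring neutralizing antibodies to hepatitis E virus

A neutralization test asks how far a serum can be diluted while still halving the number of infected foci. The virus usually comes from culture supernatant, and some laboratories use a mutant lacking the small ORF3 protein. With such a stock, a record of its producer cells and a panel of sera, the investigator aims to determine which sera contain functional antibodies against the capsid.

Although ORF3 normally drives envelopment, its loss does not guarantee an exposed capsid. PLC/PRF/5 cells release the mutant at nearly wild-type RNA levels inside membranes that exclude antibodies, making positive sera appear negative. Pelleting leaves these membranes intact.

Mutant stocks therefore require the same preparation as wild type. Incubate them in 1% sodium deoxycholate for 2 hours at 37°C, recover the virus by 50 kDa ultrafiltration, and titrate it afresh. This behavior is documented for only one strain, so check each new strain or producer line by comparing treated and mock-treated virus with control sera.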